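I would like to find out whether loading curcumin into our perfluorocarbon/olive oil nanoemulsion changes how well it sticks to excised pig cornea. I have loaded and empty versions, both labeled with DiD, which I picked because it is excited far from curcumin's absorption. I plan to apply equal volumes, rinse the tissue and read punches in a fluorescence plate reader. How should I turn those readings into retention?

Measure the brightness of both emulsions before using any tissue. Curcumin can dim DiD in shared droplets despite their spectral separation, so expect the loaded version to look less well retained even if it sticks equally well.

Prepare loaded and empty emulsions with identical oil, cosolvent and processing, making one pair with DiD and another with DiR. Although closely related to DiD, DiR appears essentially unaffected by curcumin and is your better first choice.

Resuspend each emulsion and read triplicates at fixed gain, neat and in twofold water dilutions to 1:16. Use 644/665 nm for DiD and 750/780 nm for DiR. At every dilution, calculate R = (loaded − blank)/(empty − blank). A straight dilution curve does not establish compatibility, because water leaves drug and dye together inside the droplets.

Use a dye whose R equals 1 within the variation between independent batches. Failing that, convert tissue readings with a separate standard curve for each formulation, then divide the amount retained by the amount applied. The evidence favoring DiR is limited, so let your own ratios decide.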